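In Xenopus oocytes relying on their own insulin receptor, insulin's effect on urate uptake by human GLUT9 depends on the buffer. The GLUT9a isoform shows no detectable response in standard ND96, which contains just 2 mM K⁺, but its uptake roughly triples with insulin in K⁺-free medium. The isoforms' ranking by fold change also reverses: GLUT9b leads in ND96, and GLUT9a leads without K⁺. Testing only in ND96 therefore misses GLUT9a's capacity to respond.

**What should I do?**

To detect stimulation of either isoform, treat and assay with 1 μM insulin in K⁺-free isotonic medium, pH 7.4, at about 25°C. Include untreated and water-injected controls. A reasonable recipe replaces ND96's KCl with NaCl, giving 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES.

This medium is unphysiological and shifts baselines unequally. The isoforms have similar basal uptake in ND96, but without K⁺, GLUT9b's is nearly three times GLUT9a's. Report absolute increments alongside fold changes, and name the buffer with any ranking.

**Why does removing K⁺ matter?**

Stronger receptor signaling is an untested explanation for this effect. Alternatively, removing K⁺ may lower basal transport, leaving insulin more room to raise it. Neither would make the ND96 result false.

**Does this apply beyond GLUT9 uptake?**

The advantage over ND96 is established for urate uptake by both GLUT9 isoforms, but ND96 could miss other responses too. URAT1 and OAT4 show no response even without K⁺. GLUT9 urate efflux also shows none, although re-uptake may mask it.

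**How do I check another target?**

Split one oocyte batch between both buffers, each with and without 1 μM insulin, and subtract matching water-injected controls. This shows whether the buffer matters, but not why.

If responses differ, use the buffer with the clearer response and report both. If both show similar stimulation, keep ND96. If neither shows stimulation, accept the negative only after confirming that your target's transport exceeds background and is linear with time, and that insulin stimulates GLUT9a uptake in that batch without K⁺.

**When is ND96 still right?**

Keep ND96 during protein expression, for comparing basal activity under near-physiological conditions, and for transporters that need external K⁺, such as the Na⁺/K⁺ pump. To detect insulin stimulation of GLUT9 urate uptake, use K⁺-free medium.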